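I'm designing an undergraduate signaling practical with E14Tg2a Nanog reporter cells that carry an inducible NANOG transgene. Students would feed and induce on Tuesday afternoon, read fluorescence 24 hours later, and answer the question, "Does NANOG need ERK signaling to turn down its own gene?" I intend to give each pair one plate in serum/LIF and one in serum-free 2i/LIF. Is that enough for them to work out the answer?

Those plates would steer the class toward the wrong answer. Expect repression on both, which students will read as ERK independence. Yet 1 µM PD0325901 alone in serum/LIF abolishes that repression.

Although 2i contains the same MEK inhibitor, it also contains CHIR99021, which pushes ERK phosphorylation up. The phospho-ERK signal vanishes for roughly four hours after feeding and creeps back after about eight, long before Wednesday's class. With PD alone it stays undetectable through 24 hours. If that returning activity is what keeps repression going in 2i, your two plates would simply show the same ERK-dependent response twice.

Prepare a third culture in serum/LIF plus 1 µM PD, allowing at least two passages in each medium. Not every lab gets the same pattern, so rehearse with your own stock, blotting phospho-ERK and total ERK from all three media at 2 and 24 hours after feeding. Have students divide induced by uninduced fluorescence within each medium, as starting levels differ.

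Give each pair all three plates and your blot, and have them judge ERK dependence from the two serum/LIF plates.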